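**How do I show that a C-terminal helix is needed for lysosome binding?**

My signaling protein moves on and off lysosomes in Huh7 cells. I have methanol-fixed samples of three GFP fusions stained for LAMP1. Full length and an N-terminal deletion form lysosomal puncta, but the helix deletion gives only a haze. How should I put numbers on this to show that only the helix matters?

Most people would start with a Pearson correlation against LAMP1, but that only describes what survived the methanol. Fixation or permeabilization can abolish real lysosomal localization, so your helix deletion might bind in living cells. The opposite error is possible too. If soluble protein is lost, the N-terminal deletion could look normal with only a fraction of normal binding, even beside a hazy mutant.

Label lysosomes with LysoTracker Red and collect live confocal images at 37°C, using comparable expression close to the native level. Expose for faint cytosol without clipping the puncta. Build masks from LysoTracker alone, subtract background, and compute 100 × total GFP in the masks / total GFP in the cell. Gather 20–30 cells for each fusion from several transfections. Full length sets the standard, and plain GFP shows how much comes from overlapping cytosol.

A drop toward plain GFP would support a requirement for efficient targeting. The evidence on fixation effects is patchy and points both ways, so compare all three fusions before and after methanol yourself.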